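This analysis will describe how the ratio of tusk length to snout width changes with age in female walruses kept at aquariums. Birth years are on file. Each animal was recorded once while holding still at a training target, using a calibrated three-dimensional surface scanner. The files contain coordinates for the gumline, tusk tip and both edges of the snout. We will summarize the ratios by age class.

We will calculate both lengths as distances between their three-dimensional landmarks, take the ratio, and report its median and range in each age class. One capture per animal is sufficient. Searching many frames is necessary with flat images, where a tusk leaning out of the image plane appears short and suggests too young an animal. Distances in a calibrated scan stay the same however the head is turned, so that shortening cannot occur here. We will therefore retain the fine classes and make no allowance for viewing angle.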